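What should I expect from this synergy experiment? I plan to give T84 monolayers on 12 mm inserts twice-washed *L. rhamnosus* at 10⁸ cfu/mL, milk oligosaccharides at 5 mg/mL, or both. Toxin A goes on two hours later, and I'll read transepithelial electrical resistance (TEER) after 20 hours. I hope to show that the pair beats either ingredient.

**Best answer:** Carried-over MRS broth can protect cells by itself, but your washes deal with that.

I'd look instead at giving a single large dose of something that multiplies during the assay. If a partner helps by supporting growth, a dense start lets the unsupported culture reach the same ceiling, leaving little difference to detect. That probably explains part of what happens with this pair, although growth alone doesn't guarantee protection.

Your bacteria start close to their final density, with or without oligosaccharides. Expect little or no synergy, and a misleading impression that the combination is useless.

In this system, joint protection peaks near 10⁵ cfu/mL and disappears above 10⁷. Centre your experiment on 10⁵ and run tenfold steps from 10³ to 10⁸, with and without oligosaccharides, all under toxin. Include oligosaccharides alone. Don't shorten the list using toxin-free TEER, since overdosed monolayers can look fine until challenged, or using pH, since protective wells can fall to about 5. Take the inoculum where combined protection most exceeds the sum of the separate effects, and confirm it in a fresh experiment.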